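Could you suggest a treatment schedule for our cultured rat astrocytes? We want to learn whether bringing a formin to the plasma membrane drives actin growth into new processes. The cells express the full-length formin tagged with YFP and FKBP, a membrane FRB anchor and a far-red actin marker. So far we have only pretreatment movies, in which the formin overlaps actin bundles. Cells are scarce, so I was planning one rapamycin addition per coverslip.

Spend your first coverslip checking that the formin can move. Those bundles may retain it, leaving you with no new processes simply because it never arrived. Include red free FKBP and add rapamycin. If the red protein reaches the surface while the formin stays behind, use this schedule.

Collect baseline frames, then combine 1 µM rapamycin with 500 nM latrunculin A to dissolve the bundles and trap the liberated formin. Watch at intervals of a minute or less. When actin condenses into small nodes and YFP outlines the cell, typically after 15–20 minutes, exchange the medium three times within about three minutes. Use warm medium that keeps rapamycin at 1 µM but lacks latrunculin. Film without delay, as reassembly takes only a few minutes to begin.

Reserve a coverslip for the same treatment without rapamycin, because recovery itself can change cell shape. Compare actin at the rim and in the center separately. Experience is limited to overexpressed DAAM1, so use that control to verify that your astrocytes tolerate the pulse.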